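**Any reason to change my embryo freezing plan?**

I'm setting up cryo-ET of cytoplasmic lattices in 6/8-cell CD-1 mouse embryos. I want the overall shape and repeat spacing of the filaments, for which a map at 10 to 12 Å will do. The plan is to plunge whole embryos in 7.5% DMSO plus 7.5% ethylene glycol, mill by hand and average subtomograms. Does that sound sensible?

Yes, it suits your goal. Whole embryos become limiting when you need large numbers of particles to push to higher resolution. For that job you would separate the blastomeres, which allows automated milling and gets more lamellae out of every embryo. You would also drop to 2.33% of each cryoprotectant, since keeping 7.5% would give single cells around three times what they require and might sacrifice contrast.

What settles your case is the target of 10 to 12 Å. Intact mouse embryos prepared as you describe already provide lattice architecture at about 10 Å. Taking them apart would add digestion and handling in pursuit of detail that your question does not call for. Don't borrow the lower concentration for your whole embryos, either, as it is a recipe for isolated cells.

Give the embryos 6 minutes in 3.5% each of DMSO and ethylene glycol, followed by 3 minutes in 7.5% each. Then plunge, mill manually, screen the ice as you normally would and collect your data.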